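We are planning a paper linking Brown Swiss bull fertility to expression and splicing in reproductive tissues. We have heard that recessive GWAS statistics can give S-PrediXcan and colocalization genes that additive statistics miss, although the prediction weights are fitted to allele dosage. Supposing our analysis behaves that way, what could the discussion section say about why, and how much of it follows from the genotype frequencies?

The usual scan regresses fertility on dosage X = 0, 1, 2, which poorly matches a recessive effect following R = 0, 0, 1. With allele frequency q and Hardy-Weinberg proportions:

Var(X) = 2q(1−q), Var(R) = q²(1−q²), and Cov(X,R) = 2q²(1−q).

The retained chi-square signal is approximately their squared correlation:

Cov²/[Var(X)Var(R)] = 2q/(1+q).

At q = 0.25, about 40% remains. You can state this cause of lost power firmly.

Testing R restores the match. Either allele might be recessive, so test 1/0/0 and 0/0/1, keep the smaller P value per variant, and reverse 1/0/0 signs to refer to the alternate allele. Try these statistics beside the additive ones in both tools. If extra genes appear, repeat the scans, selection and S-PrediXcan on simulated null traits preserving relatedness, using empirical thresholds if they are inflated.

The algebra does not establish why dosage weights remain useful. Write that this is probably because one haplotype alters splicing additively while impairing fertility mainly in homozygotes, and present the surviving, colocalized genes as candidates.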